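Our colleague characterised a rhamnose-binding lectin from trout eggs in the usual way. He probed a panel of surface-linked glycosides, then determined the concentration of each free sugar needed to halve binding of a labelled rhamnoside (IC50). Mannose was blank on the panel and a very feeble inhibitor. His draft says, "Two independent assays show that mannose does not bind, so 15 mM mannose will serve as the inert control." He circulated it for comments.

**Review**

The two assays overlook the same thing, so their agreement cannot support this sentence. Glycosides are attached through the anomeric carbon and cannot fit a pocket that buries it. Inhibition concerns only the rhamnoside's sites. With a separate pocket for free sugar, even a thousandfold weaker inhibitor can bind about as tightly as the main ligand. How often lectins behave this way is unknown, and this one needs testing directly.

The essential addition is isothermal titration calorimetry with free mannose, rhamnose and several other candidate controls. He should begin with about 50 µM lectin, delivering twenty 2 µL injections of 20–50 mM sugar in matched buffer, and subtract sugar-into-buffer runs. Concentrations should be adjusted until the final sugar level is several times the dissociation constant, Kd. If n[protein]/Kd is under about 1, he should fix the stoichiometry n at several reasonable values and show that Kd barely depends on it. A flat titration needs repeating at another temperature, as binding may produce almost no heat.

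He should then compare IC50(mannose)/IC50(rhamnose) with Kd(mannose)/Kd(rhamnose). Values within a few fold are compatible with shared sites. If the first is far larger, he should seek a separate site, either in a structure of the complex or by titrating mannose with rhamnose saturating both cell and syringe. Binding at an independent site should remain, although that would not make mannose a natural ligand.

The control must be selected by occupancy, [sugar]/(Kd + [sugar]). At his 15 mM, even a Kd of 60 mM fills a fifth of the sites.

Without these measurements, the draft should say that the immobilised mannoside was not bound, that mannose competed poorly, and that its affinity in solution is undetermined. That is enough for a claim restricted to the rhamnoside's sites, but "inert" must go.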